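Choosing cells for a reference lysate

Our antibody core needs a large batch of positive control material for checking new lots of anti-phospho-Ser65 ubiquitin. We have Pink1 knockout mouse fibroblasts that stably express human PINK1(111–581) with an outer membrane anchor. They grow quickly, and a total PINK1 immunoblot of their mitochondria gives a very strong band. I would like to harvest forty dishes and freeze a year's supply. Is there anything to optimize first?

A phospho-ubiquitin band normally arises when depolarization stalls PINK1 import, and the kinase accumulates at the TOM complex, activates and phosphorylates nearby ubiquitin. A total PINK1 band needs only accumulation. Direct anchoring can give you the second band without the first, even with an uncoupler, probably because TOM is bypassed. Your forty dishes could therefore yield a negative control.

Choose the producer line by its targeting route. Wild type human PINK1 is the simplest candidate, and 111–581 behind an HSP60 presequence should also work. Both need depolarization. Confirm that any fusion retains Ile111 and all that follows, because the predicted helix at 111–135 must pack against the C-terminal extension. Small deletions or substitutions such as Q126P impair activation.

Before scaling up, put wild type, inactive D384A, the HSP60 fusion and your anchored fusion into the knockout fibroblasts at controlled levels. Give one dish of each vehicle and another 10 µM CCCP, initially for three hours. Cleaved OPA1 shows that the treatment worked, while basal PINK1 cleavage indicates import.

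Using a trusted antibody lot, probe for phospho-Ser65 ubiquitin, and separately for mitochondrial PINK1 and phospho-Ser228 PINK1. Correct each for mitochondrial loading and express it relative to depolarized wild type.

If the controls work, expect the anchored line to show ample uncleaved kinase and little or no product. A candidate with normal accumulation and phospho-Ser228 but no product may recognize substrate poorly. One with low accumulation and neither phosphorylation may have a catalytic or helix interface fault. Interface faults cause the greater loss of the roughly 700 kDa PINK1–TOM band on blue native gels.

Do run this pilot, because reports differ among labs and the limited anchoring evidence may not carry over to mouse cells. Published Parkin recruitment by such fusions does not guarantee a positive blot. If yours is positive, titrate expression and compare both assays. Then bank whichever line reliably gives phospho-ubiquitin.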